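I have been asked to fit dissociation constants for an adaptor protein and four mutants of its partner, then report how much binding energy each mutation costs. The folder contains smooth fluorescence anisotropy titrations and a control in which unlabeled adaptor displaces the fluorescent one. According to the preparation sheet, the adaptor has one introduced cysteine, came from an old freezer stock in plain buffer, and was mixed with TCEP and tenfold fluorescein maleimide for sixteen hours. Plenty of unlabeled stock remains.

I should establish where the fluorescein sits before turning these curves into energies. Stored cysteine mutants sometimes form disulfide dimers that TCEP fails to open, and sixteen hours gives maleimide time to modify lysines instead. Such a mixture could titrate smoothly and be displaced, yet have altered affinity if modified lysines lie at the interface.

My first job is a nonreducing gel with three samples of the stock: untreated, TCEP-treated, and incubated with 10 mM DTT for half an hour at room temperature. I cannot predict which reductant this adaptor needs, so I will look for loss of the double-mass band and vary concentration or time if it lingers.

I will also have the existing probe digested with trypsin and analyzed by tandem mass spectrometry, allowing dye on cysteine, lysine and the amino terminus. If amines carry it, I will remake the probe from fully reduced protein, desalting well and going straight into two hours with fivefold dye at pH 7.4. Once that batch maps correctly, I can repeat the titrations and fit them.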